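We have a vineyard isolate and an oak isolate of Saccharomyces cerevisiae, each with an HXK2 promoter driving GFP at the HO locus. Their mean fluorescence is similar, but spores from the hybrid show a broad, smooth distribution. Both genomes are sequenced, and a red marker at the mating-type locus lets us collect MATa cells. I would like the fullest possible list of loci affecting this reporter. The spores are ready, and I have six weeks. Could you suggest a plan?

Put those spores through two more meioses before selecting on GFP. Similar parents can carry many raising and lowering alleles, and after one meiosis, opposing neighbors mostly stay together and cancel. An equal and opposite pair with 4% recombination shows only 8% of its effect, rising to about 15% after three meioses. Sorting harder does nothing to separate the pair.

1. Isolate the spores, mate them randomly in bulk, and sporulate the diploids. Do this twice. Keep populations large and unselected, since early selection could discard alleles along with their neighbors.
2. Use the red marker to collect over a million MATa haploids.
3. Correct GFP for cell size and sort about 100,000 cells from each 5% tail.
4. Regrow for about 20 hours and re-sort each pool in its own direction, twice. If time runs short, drop these sorts before dropping a meiosis, because they mostly strengthen signals already exposed.
5. Sequence both pools, plus controls taken before and after a sort that ignores GFP.
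6. At each variant, calculate G = 2Σ O ln(O/E) from the observed and expected counts in the allele-by-pool table. Give G the sign of the frequency difference, smooth with a tricube kernel over roughly 40 kb, and call local maxima and minima.
7. Analyze the controls identically. Try absolute thresholds of 5 and 10, and choose by the estimated false discovery rate, which is control peaks divided by experimental peaks.
8. Run an independent replicate and check that peak overlap exceeds the overlap with permuted positions.

Expect more loci and better resolution, unless a few large, unlinked loci dominate. Three meioses is not a proven optimum, and other labs have had mixed results. Check the gain in your cross by saving some of today's spores and mapping them with identical sorting and sequencing depth.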